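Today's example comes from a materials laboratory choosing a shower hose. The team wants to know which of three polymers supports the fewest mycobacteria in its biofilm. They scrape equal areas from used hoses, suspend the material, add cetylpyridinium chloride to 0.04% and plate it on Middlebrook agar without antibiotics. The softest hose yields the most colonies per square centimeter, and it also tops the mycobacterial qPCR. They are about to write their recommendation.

Now, what have they actually counted? They have counted whatever survived the detergent and grew. Start with a thick enough biofilm, and even a small surviving fraction of ordinary bacteria can outnumber the mycobacteria. With tap water, a plate can go from mostly mycobacteria to under ten percent as the background rises. I cannot give you dependable figures for hoses, so you would have to measure them.

You may object that the qPCR agrees. But a hose that feeds everything will raise both signals, and DNA in the suspension cannot name a colony. For a warning, run heterotrophic counts on the untreated suspension and see which hoses are heavily loaded.

Here is the step that matters most. From each hose, take a random tenth of the colonies or more, bead-beat the isolates and identify them by MALDI-TOF against a mycobacterial library. Divide confirmed mycobacteria by isolates analyzed, and multiply by that same hose's count. Show the raw and corrected values together before comparing polymers. And if competitors have overrun a plate, do not declare that hose the winner, because mycobacteria may be hidden underneath.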